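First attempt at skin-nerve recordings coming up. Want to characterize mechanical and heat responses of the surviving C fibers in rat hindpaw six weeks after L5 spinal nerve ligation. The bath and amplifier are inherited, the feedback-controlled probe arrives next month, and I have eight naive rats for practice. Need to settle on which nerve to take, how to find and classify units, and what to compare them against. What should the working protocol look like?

Take the tibial nerve with plantar glabrous skin, where L4 and L5 overlap. The saphenous is easier for practice but is mainly L3, while the sural suits lateral hairy skin.

By six weeks, L5 axons can grow around the ligature and reach the paw, so your units may not all be L4 survivors. This may vary with surgical technique, so inspect the ventral side of every ligature for a new strand and fix the site. If origin matters, recut L5 and all regrowth at the old injury in a subset, a week before recording so those axons degenerate, accepting the fresh injury. Or add a group at one to two weeks.

1. Use four practice rats for dissection, noise and unit isolation, and save four for the probe.
2. Mount the skin corium up in carbogenated synthetic interstitial fluid at 32 °C and pH 7.4, flowing at about 15 ml/min. Trim tendon and fat thoroughly for oxygenation. Tease filaments under oil, and expect four to six useful hours.
3. Search electrically, since probing alone misses insensitive units, then map fields with a glass rod.
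4. Classify units below about 1.2 m/s as C fibers, though regenerating A fibers can also conduct slowly. Confirm identity by the jump in electrical latency after natural stimulation.
5. Record two minutes of ongoing activity, then von Frey threshold and five-second force steps from about 10 to 200 mN, a minute apart.
6. Apply heat last because it sensitizes, ramping from 32 to 48 °C at 1 °C/s. Verify tissue temperature with a thermocouple. Classify units as mechanical, mechanoheat, heat-only or unresponsive, recording thresholds and spike counts.

Compare against age-matched six-week shams, interleaved and blinded, since the contralateral paw can change too. Confirm hypersensitivity beforehand. Start with eight to ten rats per group, aiming for four to six units each, and include rat as a random effect.

Sketch every receptive field on a paw outline so you can avoid previously heated skin.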